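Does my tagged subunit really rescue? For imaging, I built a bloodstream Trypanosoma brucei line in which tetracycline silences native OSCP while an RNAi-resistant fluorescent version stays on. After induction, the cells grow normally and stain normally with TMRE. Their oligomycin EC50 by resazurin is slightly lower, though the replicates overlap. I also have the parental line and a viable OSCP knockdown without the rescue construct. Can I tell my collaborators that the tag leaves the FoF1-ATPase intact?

Repeat the dose response with carboxyatractyloside, which blocks the ADP/ATP carrier feeding the enzyme. These cells have so much spare ATPase that a poor rescue could pass both growth and TMRE tests. Even severe depletion may move the oligomycin EC50 only about twofold, whereas carrier inhibition can give a shift of tenfold or more.

Induce for about four days, then plate all three lines with and without tetracycline, each with its own drug-free wells. Use ten threefold-spaced doses, expecting the top one to be millimolar, and check solubility first. Calculate EC50(uninduced)/EC50(induced) for each line. A good rescue should bring that ratio back within parental scatter, while the unrescued knockdown should shift clearly.

The evidence for this probe is thin and does not cover tagged rescues, so that positive control matters. Do not convert the ratio into a percentage of rescue. Before clearing the tag, check FoF1 monomers and dimers on blue native immunoblots, blot for the carrier, and measure ATP-driven polarization with safranin O in permeabilized cells.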